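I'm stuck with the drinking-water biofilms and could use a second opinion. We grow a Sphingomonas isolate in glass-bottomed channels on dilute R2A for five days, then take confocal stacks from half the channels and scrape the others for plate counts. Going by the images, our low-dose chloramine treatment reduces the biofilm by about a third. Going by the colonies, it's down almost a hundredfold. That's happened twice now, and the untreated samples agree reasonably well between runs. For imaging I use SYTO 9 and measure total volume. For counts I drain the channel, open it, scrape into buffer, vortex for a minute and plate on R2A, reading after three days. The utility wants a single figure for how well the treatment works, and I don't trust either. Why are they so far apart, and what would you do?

Most likely, chloramine is killing or injuring cells while leaving them attached. SYTO 9 stains live and dead cells, so your images measure removal, while your plates measure culturability. Both results could be right, although three things could exaggerate the drop in colonies:

- Injured cells recover slowly. Recount the same plates at 7 and 14 days, which is the easiest first check.
- Residual chloramine keeps acting during sampling. Flush gently with buffer containing about 0.01% sodium thiosulfate, and scrape into the same solution.
- Treated biofilm may disperse poorly or slough during draining. Try two minutes in a sonicating bath, checking that untreated counts don't fall. Inspect the suspension for clumps and the scraped glass for leftovers, and plate the drained liquid.

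Your images may also include loose cells that slow flow leaves behind but draining removes. To check, flush every channel identically after quenching, at a faster rate that leaves spare untreated biofilm intact, and compare the same fields before and after in transmitted light.

Next run, quench, flush, image and count the same channels, with at least three per condition, after checking that staining doesn't reduce counts. Add propidium iodide, with a killed control. Widespread uptake supports membrane damage, but cells that exclude it aren't necessarily alive. If it's still ambiguous, return treated channels to chloramine-free medium and follow regrowth.

Give the utility the log reduction in culturable cells per square centimetre from that run, with its spread, dose and contact time. For now, I'd say "provisionally, about a 2-log reduction in culturable cells, with two thirds of the stained volume remaining."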